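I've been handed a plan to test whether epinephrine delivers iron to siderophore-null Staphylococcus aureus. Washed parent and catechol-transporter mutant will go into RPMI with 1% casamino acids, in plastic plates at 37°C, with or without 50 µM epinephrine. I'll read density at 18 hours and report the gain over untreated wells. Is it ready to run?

Everything rests on untreated wells lacking the thing I add, yet they contain a biological product of uncertain makeup. When a system already has its own supply, adding more does little, however important the factor is. Solute binding proteins can fail to become more heat-stable with their true ligand, probably because they still carry ligand from the cells that made them.

My uncertain ingredient is the casamino acids. They can contain catechol-like compounds that bring iron in through the catechol transporter. The parent could grow well unaided, shrinking epinephrine's benefit, while the mutant fails everywhere. I'd dismiss a usable ligand and call the mutant sickly.

So it isn't ready, because my "no siderophore" wells may hold the equivalent of one. First I'll grow both strains without epinephrine, with and without casamino acids, each with and without 20 µM FeCl₃. A supplement-dependent parent advantage that iron erases would suggest a hidden carrier, which I'd confirm by complementation. I'll favour plain RPMI, adding purified amino acids only if iron-replete yield is poor, and validating that mixture the same way.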